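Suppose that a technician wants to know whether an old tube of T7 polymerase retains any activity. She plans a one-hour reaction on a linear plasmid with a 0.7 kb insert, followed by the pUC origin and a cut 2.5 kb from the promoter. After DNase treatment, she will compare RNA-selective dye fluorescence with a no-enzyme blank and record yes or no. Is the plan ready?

The enzyme must travel through vector sequence, where unmarked signals can end copying early. Indeed, a pUC origin can stop around half of T7 polymerases, probably by resembling a terminator. Anyone needing a pure 2.5 kb RNA would have to lengthen the insert or choose another template to keep the origin out of it.

Consider, though, what this test records. A transcript ending in the origin is still hundreds of bases long at least, binds the dye, and can only have come from active polymerase. Dead enzyme makes neither the short product nor the long one. Early stopping may well occur, but it cannot exchange those outcomes. The plan is ready, and she should run it as written.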